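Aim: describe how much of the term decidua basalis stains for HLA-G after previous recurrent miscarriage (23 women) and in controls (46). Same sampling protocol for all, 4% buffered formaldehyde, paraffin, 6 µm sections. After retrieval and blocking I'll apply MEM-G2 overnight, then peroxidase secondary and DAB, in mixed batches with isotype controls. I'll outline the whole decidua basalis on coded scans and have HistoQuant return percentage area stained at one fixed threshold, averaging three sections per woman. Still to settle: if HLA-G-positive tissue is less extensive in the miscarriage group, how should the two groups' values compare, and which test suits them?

I'll follow the HLA-G from its source, the extravillous trophoblast in the decidua. Some is secreted or shed, and fixation masks some of what remains, before retrieval, antibody and DAB turn the accessible protein into brown pixels. Weakly stained cells may fall below the threshold. To create a group difference, though, these losses would have to differ systematically between groups, which is unlikely with a common protocol, mixed batches and one threshold.

Next, those pixels are divided by the outlined decidual area. Could fewer trophoblast cells lower the percentage even if each expressed HLA-G normally? They could, and might explain the whole difference. But my aim is to describe how much decidua stains, so fewer positive cells would be a true reason for a lower value. It would mislead only if I claimed reduced expression per cell. Patchy trophoblast distribution adds scatter, but consistent sampling and outlining the whole decidua on coded scans give it little opportunity to favour one group.

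Finally, averaging the three sections leaves one value per woman, giving independent groups of 23 and 46.

If positive tissue is less extensive after recurrent miscarriage, I expect that group to have a lower percentage area stained, probably with overlap between individuals. I would use a two-sided Welch's t-test and report the difference in percentage points with its 95% confidence interval. Mann–Whitney is a reasonable alternative if the values are strongly skewed or cluster near zero. I would describe the finding as a smaller HLA-G-positive fraction of the decidua basalis.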